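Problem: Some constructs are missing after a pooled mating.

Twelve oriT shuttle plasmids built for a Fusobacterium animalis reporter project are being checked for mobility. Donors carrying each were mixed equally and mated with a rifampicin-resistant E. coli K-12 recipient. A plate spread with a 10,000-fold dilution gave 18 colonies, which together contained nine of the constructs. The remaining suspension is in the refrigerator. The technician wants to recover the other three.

Scarce transfer limits recovery when F. animalis is the recipient, and that is when larger matings and a 15-minute exposure to 12% ethanol, followed by washing, are worthwhile. Here the recipient is E. coli, and colonies at such a high dilution show that transconjugants are plentiful. Missing three constructs among 18 colonies is ordinary sampling variation. Plate the saved suspension at a 1,000-fold dilution and genotype about 70 colonies, which gives better than a 95% chance of seeing all twelve if they transfer equally. The mating itself needs no change.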